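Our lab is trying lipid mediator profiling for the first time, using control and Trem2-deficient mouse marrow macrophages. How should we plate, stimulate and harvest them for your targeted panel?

I would start with a small pilot comparing vehicle, LPS, Staphylococcus aureus-conditioned medium and calcium ionophore in both genotypes, collecting cells and medium together.

- Differentiate marrow for seven days in 20 ng/mL M-CSF, using sex-matched littermates and one serum lot. Plate one million cells per well in six-well plates and rest overnight with M-CSF. Three mice per genotype will do for the pilot, with five or six a reasonable start for the main study.

- Wash twice with warm PBS, since serum contains oxylipins, and stimulate in 1 mL per well at 37°C. Match each stimulus with its own vehicle control.

- For prostaglandins, give 100 ng/mL LPS for six hours in serum-free, phenol red-free medium. For rapid calcium-driven synthesis, give 2.5 µM A23187 for 15 minutes in HBSS with calcium and magnesium.

- For broader synthetic capacity, give 1% sterile-filtered conditioned medium for three hours in PBS with 1 mM calcium chloride, using one batch and uninoculated broth as vehicle. I would favor this if cells are scarce, since brief ionophore can be a weak trigger in polarized marrow macrophages. The advantage may not hold in every lab or in unpolarized cells, so check induction over vehicle in your pilot.

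- Stop on ice with 2 mL of ice-cold methanol, scrape, and transfer everything to solvent-resistant tubes. Add deuterated internal standards with the methanol, typically 0.5 to 1 ng each. Confirm the mix and volumes with us beforehand.

- Store at -80°C, ideally under nitrogen, and ship on dry ice. Include cell-free wells taken through the same steps as blanks.

Plate parallel wells for DNA or protein and viability after stimulation. Trem2-deficient macrophages can survive less well, especially without M-CSF, so cell loss can masquerade as lower production. Keep M-CSF in the longer incubations, and alternate genotypes during harvest to even out timing.

For a phagocytic trigger, use zymosan at 100 µg/mL for one hour. Myelin or apoptotic cells are better for questions about Trem2-dependent clearance, but need cargo-only controls because they bring their own lipids. If only secreted mediators matter, spin the medium cold and add the supernatant to methanol.

Expect mainly prostaglandins, thromboxane B2 and some hydroxy fatty acids, with leukotrienes after conditioned medium or ionophore. Resolvins are often undetectable in these cells. If signals are weak, pool two or three wells per sample.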